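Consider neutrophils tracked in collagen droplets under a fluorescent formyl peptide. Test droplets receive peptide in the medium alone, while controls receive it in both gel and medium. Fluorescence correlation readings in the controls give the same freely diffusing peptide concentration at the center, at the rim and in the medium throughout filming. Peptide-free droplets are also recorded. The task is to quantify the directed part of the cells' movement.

Subtract the control's outward velocity from that of the test droplets. This requires a control with no gradient, which equal additions alone cannot guarantee. Collagen may adsorb attractant, a suspected but untested cause of slight outward drift, and subtraction would then discard some true chemotaxis. Here, however, the free concentration has been measured and is the same everywhere during the recording. The control is therefore a sound reference.

Find each cell's distance r from the droplet center and compute v = mean[r(t+Δt) − r(t)]/Δt, using the same frame interval and analysis window in every condition. Calculate v(test) − v(control) for each donor, and report the mean with a confidence interval across donors. An interval above zero supports migration toward the peptide.

To describe stimulation of movement as well, compute s = mean(step length)/Δt and subtract the peptide-free speed from the control speed. The ratio v/s in test droplets expresses how much of the motion is directed outward. No allowance for adsorption is needed.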